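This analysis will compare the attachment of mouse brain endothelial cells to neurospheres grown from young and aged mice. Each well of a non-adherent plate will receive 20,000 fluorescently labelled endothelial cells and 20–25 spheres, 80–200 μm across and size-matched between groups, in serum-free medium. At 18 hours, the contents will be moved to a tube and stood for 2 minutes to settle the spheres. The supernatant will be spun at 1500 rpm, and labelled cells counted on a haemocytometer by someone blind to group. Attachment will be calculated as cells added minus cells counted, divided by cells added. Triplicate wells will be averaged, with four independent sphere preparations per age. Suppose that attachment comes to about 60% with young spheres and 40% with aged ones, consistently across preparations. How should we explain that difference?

Attachment is measured by subtraction, so any cell that dies, stays on the plastic or is lost during spinning will be scored as attached. Could that create the difference? Both groups receive the same cells, medium and handling, so these losses should inflate both figures, and a shared proportional loss would narrow the gap. To produce it, young spheres would have to cause the loss of about 4,000 extra cells per well, a third of those left free with aged spheres, in every preparation. There is little reason to expect that from so few spheres, and if young spheres supported endothelial survival better, more free cells would be counted, making their attachment look lower.

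Sphere size and number are matched, counting is blind, and the gap holds across four independent preparations per age. We will treat the percentages as upper estimates and read the difference as reduced attachment of brain endothelial cells to aged neurospheres, with the adhesion molecules or secreted signals responsible still to be identified.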